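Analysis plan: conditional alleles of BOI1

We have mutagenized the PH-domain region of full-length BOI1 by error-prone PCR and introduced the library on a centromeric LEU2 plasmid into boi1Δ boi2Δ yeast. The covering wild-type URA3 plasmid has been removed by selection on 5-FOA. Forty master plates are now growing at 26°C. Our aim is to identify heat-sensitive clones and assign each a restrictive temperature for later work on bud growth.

A quick tally of colonies that die at 37°C could undercount conditional alleles and label defective proteins as functional. Some mutants near the lipid pocket stop growing at 35°C but recover at 37°C, possibly because hotter cells contain more PI(4,5)P2. These clones would be discarded immediately, and no later retest would bring them back. The intermediate temperature must therefore be part of the first pass.

Primary screen. After verifying shelf temperatures, we will replicate every master to 26°C, 35°C, and 37°C and score at two days. Should space permit only one warm replica, we will use 35°C for this full-length Boi1 library.

Candidate rule. Any colony that grows at 26°C and fails on either warm plate will be kept. Growth at 37°C will never cancel failure at 35°C.

Confirmation. Candidates will be spotted next to wild type at 26, 30, 35, and 37°C. Reversals will be repeated from fresh cultures. Each allele's restrictive temperature will be the one at which it grows worst, and that temperature alone will serve for subsequent work.

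Reporting. We will tabulate growth separately at each temperature. If a clone passes both endpoints but its intermediate plates are missing, we will say so and list its sensitivity as unresolved.

Changes of construct. Truncated or integrated versions will go through the whole series again, because protein context and dosage may alter the profile.

Mechanism. Reversing alleles will receive either an empty vector or a plasmid overexpressing Mss4, the kinase that makes PI(4,5)P2. Better growth with Mss4 at the restrictive temperature will count as support for compensation, though not as proof.

Limits. Reversal is known from only a few related alleles in one background. We will assume no particular frequency and will use our paired warm replicas to see whether it occurs here.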